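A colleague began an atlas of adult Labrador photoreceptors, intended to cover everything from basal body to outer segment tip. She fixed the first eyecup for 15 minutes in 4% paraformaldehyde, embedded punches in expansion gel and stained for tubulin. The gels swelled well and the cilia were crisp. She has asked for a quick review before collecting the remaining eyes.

Most people would start with that mouse timing too, hoping to protect expansion and epitopes. In canine tissue, however, it badly damages outer segments while sparing cilia, so crisp tubulin cannot vouch for this atlas. She should fix the remaining eyecups for 3 hours in 4% paraformaldehyde, then for 24 hours in 2%, retaining SDS denaturation for 90 minutes at 95°C. Rods and cones keep their form better, with no evident loss of expansion or shift in ciliary proteins. Approval should await rhodopsin and cone arrestin images viewed beside an unexpanded section.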